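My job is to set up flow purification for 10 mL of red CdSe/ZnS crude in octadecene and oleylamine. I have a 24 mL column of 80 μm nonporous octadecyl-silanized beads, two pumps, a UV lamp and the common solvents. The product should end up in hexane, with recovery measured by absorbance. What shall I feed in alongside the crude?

Habit suggests an antisolvent that dissolves the oil, but I'm changing the means of collection, and the old recipe may remove what the new one relies on. Smooth packing can retain a wetting liquid, with whatever is in it, while loose solids wash between the grains.

So the octadecene is my adhesive for now. Ethanol would thin it and give me non-adhering clumps, and my recovery would suffer.

I want two liquid phases, which means methanol. After checking that a shaken vial of crude, beads and methanol gives glowing beads, I'll condition with methanol and load 2 mL portions with it, at no more than 10 mL/min, keeping the band within three quarters of the bed. My wash unit will be the volume that carries out 99.5% of a dye pulse. Two units of methanol come first, then just half a unit of the more strongly extracting ethanol, then hexane to elute.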